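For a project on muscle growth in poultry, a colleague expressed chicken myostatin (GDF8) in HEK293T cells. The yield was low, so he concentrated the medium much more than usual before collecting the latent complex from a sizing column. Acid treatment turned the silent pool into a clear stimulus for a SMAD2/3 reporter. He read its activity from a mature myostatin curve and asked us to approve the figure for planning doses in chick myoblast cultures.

Low expression followed by heavy concentration is the warning here, because host proteins were concentrated too. Some may become active in acid and drive the same reporter. Latent TGFβ is a plausible but unproven candidate, and it would also have been silent beforehand.

We should approve only the portion inhibited by GASP1, a selective GDF8/GDF11 antagonist. He should first confirm that 100 nM silences a comparable dose of matching mature standard. He then needs empty-vector medium, concentrated just as heavily and fractionated identically. Pool, mock and buffer each get one hour at pH 2.5, neutralization, and a non-saturating titration with and without GASP1.

After converting readings to myostatin equivalents, he should subtract inhibited from uninhibited values and multiply by the dilution factor. The estimate holds if dilutions agree, a spike into activated mock is recovered, and the resistant activity approximates the mock's. If that activity dominates, another purification step comes first.

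Reporter cells transfected a day ahead with the protease TLL2 provide an acid-free confirmation. The latent pool should signal there, with little response from mock, with GASP1 or without TLL2.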